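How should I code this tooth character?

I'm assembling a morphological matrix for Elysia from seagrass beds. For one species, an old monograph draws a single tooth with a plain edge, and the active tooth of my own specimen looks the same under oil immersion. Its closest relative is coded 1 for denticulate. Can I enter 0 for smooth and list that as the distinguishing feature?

Best answer: Leave it unconfirmed for now. Light microscopy can miss fine denticles, and both observations concern single teeth. One radula can hold both states, with denticles turning up far down the descending limb despite a smooth active tooth. Run SEM along every accessible, mature edge in both limbs, tilting to check apparent smoothness. Note each tooth's position and state, marking unreadable ones unscorable. Enter 0 only if denticles are absent throughout. If you find a mixture, code both states and distinguish the species using additional characters. Mixtures are poorly documented, so try several adults.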